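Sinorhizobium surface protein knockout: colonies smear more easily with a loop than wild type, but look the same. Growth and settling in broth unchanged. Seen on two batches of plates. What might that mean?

My best guess is that the protein helps hold packed cells together, directly or by anchoring the matrix. Broth settling could miss that, since cells must meet and stick in suspension. Alternatively, the mutant makes altered amounts of exopolysaccharide, giving softer colonies, or the difference comes from a polar effect or second mutation.

First, have someone code the strains and score them blind on the same plate, since moisture and colony age affect texture. For a number, pellet cultures at matched OD, gently roll the intact pellets in their supernatant, and follow the liquid's OD600 for about two hours, adjusting until wild type disperses gradually. Then vortex to check that total OD matches. Faster dispersal across three independent experiments suggests weaker cohesion. Try equal amounts of colony growth in buffer too, in case the difference needs plate growth.

Plates with 0.02% Calcofluor will reveal large succinoglycan changes under UV, and Congo red can flag other matrix differences. If the phenotype holds, complement the knockout. Restored firmness would tie it to your gene.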